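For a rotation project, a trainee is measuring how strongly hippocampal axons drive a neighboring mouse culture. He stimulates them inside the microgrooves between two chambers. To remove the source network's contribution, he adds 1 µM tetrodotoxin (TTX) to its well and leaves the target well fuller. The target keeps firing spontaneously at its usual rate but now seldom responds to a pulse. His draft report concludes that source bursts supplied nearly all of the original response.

**Question 1: Does his conclusion follow?**

It does not. He would see the same loss if TTX had crept into the grooves and made the axons inexcitable. A fuller target well cannot guarantee protection, as flow through crowded grooves is uncertain. The target generates its own spontaneous activity, so that says little about the stimulated fibers.

**Question 2: How should he redo the experiment?**

He should take a baseline in a fresh culture, then replace TTX with 50 µM CPP plus 50 µM CNQX on the source side. These drugs suppress excitatory transmission but let axons conduct even if some enters the grooves. With the target's fluid surface 2 mm higher, he should allow 20 minutes for settling, then count spikes 10–300 ms after each pulse in both chambers. A sham exchange controls for handling.

**Question 3: Which outcome would overturn his report?**

A target response near baseline with no source bursts would show that those bursts were unnecessary. It would point to conduction block by TTX, although seepage itself would remain an inference.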